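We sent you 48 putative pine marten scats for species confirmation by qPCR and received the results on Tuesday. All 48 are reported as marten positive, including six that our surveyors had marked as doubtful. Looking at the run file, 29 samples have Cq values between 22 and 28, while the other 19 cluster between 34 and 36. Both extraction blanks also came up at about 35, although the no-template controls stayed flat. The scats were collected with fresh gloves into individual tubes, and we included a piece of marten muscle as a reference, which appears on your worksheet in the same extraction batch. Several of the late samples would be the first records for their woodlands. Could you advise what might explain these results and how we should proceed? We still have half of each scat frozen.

The likeliest explanation is contamination during our extraction, probably from the marten muscle, which should have been processed separately. Positive extraction blanks with flat no-template controls point to that stage. I'm sorry, we should not have reported all 48 as positive.

The 29 samples at Cq 22 to 28 should stand, having roughly a hundred times more target than the blanks, or greater. The other 19 are indistinguishable from the blanks, so please treat them as inconclusive and hold those woodland records. Some could still be degraded marten scats.

Please send their frozen halves. We'll correct the report and re-extract subsamples after decontamination, with fresh reagents, extra blanks, no tissue and triplicate qPCR. First records should repeat with clean blanks and be confirmed by sequencing. Any still unresolved would need fresh scats or camera evidence.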